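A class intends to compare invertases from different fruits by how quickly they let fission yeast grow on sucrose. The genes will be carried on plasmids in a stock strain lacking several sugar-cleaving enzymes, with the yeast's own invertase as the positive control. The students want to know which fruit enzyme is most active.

Growth distinguishes enzymes only while their activity limits it.

1. Could unequal invertases look equal? Unequal pyruvate decarboxylases do in one slow budding-yeast deletion host, so this untested strain needs checking.

2. What should the class grow first? They need replicate sucrose cultures of the wild-type parent and the host carrying empty vector, native invertase or a weak, functional invertase.

3. How should they decide? Native rescue should approach the parent's rate and clearly outrun weak rescue. If so, they should screen by growth and assay the leaders. Otherwise, they should rank by invertase activity in extracts.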